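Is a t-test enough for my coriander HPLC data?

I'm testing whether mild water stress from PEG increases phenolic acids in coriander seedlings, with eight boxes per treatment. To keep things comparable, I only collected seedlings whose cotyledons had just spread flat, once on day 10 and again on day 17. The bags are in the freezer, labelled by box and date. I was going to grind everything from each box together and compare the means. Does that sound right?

Don't combine those bags. Quick and slow seedlings can look equally developed yet differ in phenolics by more than your treatment effect, and stress may affect a compound in only one group.

PEG may also push more seedlings into the second collection. A mixed box measures C = (1 − w)E + wL, where E and L are the early and late concentrations and w is the late fraction of dry mass. Suppose E is 1 and L is 3. Moving w from 0.25 to 0.50 takes C from 1.5 to 2.0, an apparent gain of a third from delay alone.

Freeze-dry, weigh and assay each bag individually. For each compound, fit `concentration ~ PEG * collection + (1 | box)`, since two bags from one box aren't independent. Report the PEG effect within each collection, along with w. If you want a per-box figure, calculate C, then repeat with the controls' w to see what the changed mixture contributes.

Support for this is slim and comes from melon. If your collections match in composition and response, you can combine them next time.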